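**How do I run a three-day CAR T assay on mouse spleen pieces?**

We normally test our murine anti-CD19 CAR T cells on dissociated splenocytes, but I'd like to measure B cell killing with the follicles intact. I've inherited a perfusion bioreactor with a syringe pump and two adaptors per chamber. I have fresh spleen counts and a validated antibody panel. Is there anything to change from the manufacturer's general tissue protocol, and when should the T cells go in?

**Best answer:** Change the mount to 0.5% agarose. General protocols tend to hold tissue between collagen sponges, which suits lymphoid samples badly. Lymphocytes leak into the circulation and viability declines, so even your controls lose the cells you hope to kill.

Be aware that this advice derives from a small amount of work on human tonsil and lymph node. For spleen, begin with untreated pieces in each mount. Compare viability and retention, where retention = cells in tissue ÷ (cells in tissue + cells in medium).

**On day zero,** cut four 3 mm cubes for each chamber and analyze matched pieces immediately. Cover the four with 300 µL of 0.5% agarose at 40 °C, leaving out the sponges. When it has gelled, seat it between your adaptors and fill with 10 mL of medium. Program alternating 3 mL infusions and withdrawals at 1 mL/min, separated by five seconds. Keep that running throughout.

**At 24 hours,** add CFSE-labeled CAR T cells to the medium, and add untransduced cells to a matched chamber. Multiply the chamber's total tissue cells by your measured B cell fraction to get the 1:1 dose. If you had 20 million cells and half were B cells, you would add 10 million.

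Don't peel off the agarose. On paper its pores should exclude T cells, but in human tissue a small number get in and cause measurable B cell loss within two days. Whether they cross the gel or find gaps is unresolved.

**At 72 hours,** dissociate two cubes and run your panel with Annexin V/DAPI. Report viability and subsets relative to the same mouse's fresh spleen, and killing relative to the untransduced chamber. Section the remaining pair, since cytometry cannot tell infiltrating cells from those clinging to the surface. Expect only scattered labeled cells, and don't use their abundance as a substitute for measuring killing.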